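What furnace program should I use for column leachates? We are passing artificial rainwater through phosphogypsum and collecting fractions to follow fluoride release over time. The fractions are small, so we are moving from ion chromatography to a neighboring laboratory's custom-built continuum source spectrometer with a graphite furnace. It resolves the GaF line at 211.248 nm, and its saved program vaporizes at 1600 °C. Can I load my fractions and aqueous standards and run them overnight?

Find the lowest efficient vaporization temperature on that furnace before you queue anything. Your fractions will carry calcium and some phosphate. Moderate calcium levels are harmless near 1300 °C but can make results about one fifth too low at 1600 °C, probably because atomized calcium diverts fluorine into CaF. Heat also intensifies a phosphate spectrum underneath your line. As the leachate composition changes, these errors can distort the release curve.

Set up with a zirconium-coated platform. Heat palladium–zirconium modifier (5 µg palladium) with 30 µg gallium to 1100 °C and let it cool. Add 6 µL of leachate, 30 µg more gallium and 20 µg sodium acetate. Use about 500 °C for pyrolysis, as losses become substantial beyond 700 °C.

Now map the signal from 1000 to 1600 °C for a standard, an early fraction and a late fraction. It should climb sharply to around 1200 °C and then fall gently. Operate just past the top, typically at 1300 °C. These figures have not been widely verified across furnaces or at high calcium loads, so measure recovery with and without your highest expected calcium and phosphate.

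Examine the spectra too. A gallium line near 211.20 nm shows that you have enough reagent, while a thicket of background lines points to phosphate. Least-squares correction needs a phosphate reference uncontaminated by fluorine.

Aim for 0.1 mg/L fluoride when diluting, which also lessens suppression from any hydrochloric acid. Gallium alone may supply a blank of about 0.03 mg/L. Intersperse blanks to reveal carryover.

Unless you dilute many thousandfold, pair each fraction with an equally diluted portion containing an extra 0.1 mg/L, keeping the total under roughly 0.4 mg/L. Apply c = c_added × (A_sample − A_blank)/(A_spiked − A_sample) to the integrated absorbances and scale for dilution. This fixes sensitivity only, so lingering phosphate structure needs further dilution.

Finally, compare a few pooled fractions by furnace and fluoride electrode. They should agree if the fluorine is all fluoride.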